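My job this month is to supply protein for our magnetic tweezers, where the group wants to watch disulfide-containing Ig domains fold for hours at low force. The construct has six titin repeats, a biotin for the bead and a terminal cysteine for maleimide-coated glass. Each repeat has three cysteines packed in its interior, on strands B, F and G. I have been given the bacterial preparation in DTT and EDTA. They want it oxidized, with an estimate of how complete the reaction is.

My first thought was plain peroxide, but these cysteines are interior, and the fold probably keeps the oxidant out. I could wait days and still hand over mostly reduced protein, whatever instrument it ends up in. The decision that matters most is to add copper.

First I'll exchange the buffer, because DTT would fight the oxidation and EDTA would tie up the catalyst. I'll set some untreated protein aside. The rest gets 1 mM CuCl₂ and 0.3% hydrogen peroxide overnight. I can't predict whether this domain needs warming, so I'll split it between 4 °C and the bench.

The terminal cysteine will oxidize too, and maleimide needs a free thiol. In the morning I'll bring both tubes to 20 mM TCEP and leave them on ice for 30–60 minutes. That should reopen accessible disulfides without touching well-buried ones. Then I'll run the sizing column in 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA, which also clears the TCEP before coupling.

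Copper and peroxide can harm side chains, and these conditions come from only a handful of titin constructs. I'll look for aggregates, get an intact mass and confirm that tethers still form.

Before pulling, I'll predict the step for all three pairings by subtracting 0.4 nm of contour length per enclosed residue and converting to extension at my force. At 100–170 pN, I expect roughly 26 nm with no bond, 10 nm for B–F and 6 nm for B–G. All will be smaller at lower forces.

My estimate will be shortened unfoldings over total unfoldings, checked against the untreated sample. Late steps of about 4 or 17 nm reflect the third cysteine reshuffling the bond, so they don't count as domains. Reduced repeats may hold out longer, so I must pull until all six open, or I'll overstate my yield.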